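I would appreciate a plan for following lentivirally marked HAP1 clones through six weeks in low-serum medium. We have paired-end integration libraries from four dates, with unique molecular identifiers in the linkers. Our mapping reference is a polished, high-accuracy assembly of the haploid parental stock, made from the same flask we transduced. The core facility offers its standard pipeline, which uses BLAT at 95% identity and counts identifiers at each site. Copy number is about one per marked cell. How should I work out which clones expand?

Most people would start with the facility's standard pipeline, and for your samples that is the right choice.

A 95% cutoff becomes risky when the cells may differ locally from the reference, as an immortalized line can differ from the public human genome. Every read from an affected integration carries the same disagreement, so a whole clone can be discarded, however abundant it is. That situation calls for dropping the cutoff, filtering on mapping quality and junction integrity, and testing against known clones.

You are mapping to an accurate assembly of the cells you actually transduced. Their existing variants are already in the reference, and the odd new substitution will not push a normal-length read below 95%. The filter will mainly remove poor reads and spurious matches.

1. Record each unique molecular identifier (UMI), reject reads with a faulty linker, and trim away linker and vector sequence.
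2. Run BLAT against your parental assembly at 95% identity.
3. Keep properly paired, uniquely placed reads whose alignment starts at the vector junction. Report ambiguous placements separately, since they can cluster into false sites.
4. Merge positions within about seven bases, and confirm that widening the window barely changes the site count.
5. For each date, divide the distinct UMIs at a site by the total of those counts across sites. At one copy per cell, this estimates the clone's share of marked cells.
6. Apply identical settings to all four dates, join the tables by position and orientation, and look for shares that rise consistently. Treat changes based on a handful of UMIs cautiously.

Because the pipeline counts UMIs, an expanding clone will not be held down by the limited number of shear lengths. You can submit the job with the facility's defaults.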